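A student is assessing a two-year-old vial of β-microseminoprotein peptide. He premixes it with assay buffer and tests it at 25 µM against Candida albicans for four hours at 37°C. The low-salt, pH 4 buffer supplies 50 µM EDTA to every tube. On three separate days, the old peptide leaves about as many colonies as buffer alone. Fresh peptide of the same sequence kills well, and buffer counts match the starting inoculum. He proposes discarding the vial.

Question 1: How can a stored peptide come to give plates like these?

It may have deteriorated, or it may be intact but inhibited, probably by trace calcium bound during storage. That inhibition can persist at pH 4 without any added calcium. A negative result obtained without a chelator therefore calls for a retest with about equimolar EDTA against EDTA alone.

Question 2: Does that concern apply to this vial?

No, because the peptide was already premixed with a twofold molar excess of EDTA, which is the amount to try before giving up on a lot. His buffer control is also an EDTA-only control, and its counts show that the chelator did not kill the cells. The fresh peptide confirms that the dose and timing were adequate.

Question 3: How should he score the assay and act on it?

He should use the ordinary calculation, 100 × (1 − peptide colonies / buffer colonies). Killing is repeatedly near zero with sound controls, so he can discard the vial without further rescue attempts. EDTA cannot repair damaged peptide.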